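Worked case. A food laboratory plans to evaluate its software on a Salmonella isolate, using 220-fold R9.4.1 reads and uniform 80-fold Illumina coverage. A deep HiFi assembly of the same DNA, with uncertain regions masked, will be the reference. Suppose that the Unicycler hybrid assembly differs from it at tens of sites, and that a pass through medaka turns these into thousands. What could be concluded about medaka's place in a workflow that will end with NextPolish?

One might first distrust the reference, but a deep, masked HiFi assembly is far too accurate to account for thousands of new differences.

Notice instead where the measurement is taken: upstream of a stage that removes some kinds of error much better than others. A total taken there gives equal weight to faults that are about to vanish and faults that will persist. It can rise steeply even while the persistent kind is becoming rarer.

Medaka's additions are mainly homopolymer indels, which NextPolish clears readily. Unicycler's errors fall disproportionately in repeats, where long reads have the advantage. Medaka therefore probably exchanges a few hard problems for many easy ones. The supposed result would show only that its output is unfit for use as a finished genome. Dropping it on that evidence would leave the laboratory with several times more errors in the end.

With these reads, medaka belongs before NextPolish even when the hybrid assembly is already accurate. Expect about six final errors with it and several dozen without. To confirm this locally, run it once with the model that matches the basecaller, then take both the treated and untreated assemblies through four NextPolish rounds. Align each to the reference with MUMmer, count substitutions and indels, multiply by assembly length over aligned length, and decide from those final counts.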